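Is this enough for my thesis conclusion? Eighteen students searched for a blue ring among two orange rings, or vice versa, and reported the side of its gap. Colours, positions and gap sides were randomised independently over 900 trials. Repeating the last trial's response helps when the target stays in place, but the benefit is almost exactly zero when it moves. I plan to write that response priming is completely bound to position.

Most people would tighten that conclusion with an equivalence test, but it would cover only one trial back. Responses from earlier trials may still prime other positions. This possibility rests on limited evidence, so check it directly.

Model lags one through eight simultaneously, estimating moved-target benefits at lag one and across an older range chosen in advance. Keep "completely" only if both rule out a meaningful effect. Then compare AIC for decaying-history models in which priming transfers fully, never transfers, or weakens with distance, and check each against your observed lag profile.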